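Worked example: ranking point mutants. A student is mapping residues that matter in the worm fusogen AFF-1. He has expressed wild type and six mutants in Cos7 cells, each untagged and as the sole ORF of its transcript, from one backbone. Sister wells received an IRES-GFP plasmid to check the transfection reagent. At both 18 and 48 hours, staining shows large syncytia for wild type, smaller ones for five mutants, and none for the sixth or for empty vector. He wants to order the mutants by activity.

The images can be analyzed as they stand. A ranking becomes doubtful when the fusogen shares its transcript with a downstream IRES-GFP, since weak proteins may then drop out of detection while the cells still glow. In this experiment the cassette sits on a different plasmid in different wells, where it cannot influence AFF-1. No tag complicates the comparison either, and new constructs are unnecessary.

The student should therefore proceed with ordinary scoring, treating each time point separately. He counts syncytia over equal areas to obtain their frequency. For each construct that fuses, he samples at least 30 syncytia across four wells, measures each in two directions and averages the two values. He then compares diameters by the Kruskal-Wallis test and uses Dunn's test to find which pairs differ. Mutants that neither frequency nor size distinguishes are left unordered.

The sixth mutant goes at the bottom, recorded as showing no detectable fusion in Cos7 cells by 48 hours. Assigning that residue a direct role in fusion would also require evidence that the mutant is made and reaches the surface.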